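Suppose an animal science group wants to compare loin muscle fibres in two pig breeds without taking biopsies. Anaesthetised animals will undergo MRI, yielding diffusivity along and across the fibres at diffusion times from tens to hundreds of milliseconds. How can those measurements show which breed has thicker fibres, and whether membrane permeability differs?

The customary random permeable barrier fit equates free diffusivity, D0, with axial diffusivity (AD), which passes any error in that assumption into the answers.

To see why, follow water moving across fibres. Initially it diffuses at D0. Membranes then slow it, over a time scale τ, toward D0/(1 + ζ), where ζ is the membrane density parameter. Diameter is 2√(D0·τ)/ζ, and permeability is √(D0/(4τ)).

If D0 is set too high, ζ must grow to match the measured curve, and τ adjusts too. Diameter falls and permeability rises. Setting D0 too low does the reverse. Diameter errors can reach tens of micrometres or more, and even random plausible parameters produce credible sizes.

The procedure follows from this. First, fit region-averaged radial curves with all three parameters free. Second, calculate the ratio of D0 to AD averaged over times beyond 50 ms. Third, refit with D0 at AD, at that ratio and below it. Fourth, compare breed order across these and the free fits. A common error changes the gap while preserving the order, but the breeds' errors may differ.

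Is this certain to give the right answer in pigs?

No. It reveals whether the ranking depends on D0, but free fits may themselves underestimate D0. A ratio near 0.9 and a τ range of 350–750 ms come from healthy human legs on one scanner. Check both against averages across your animals, and try recalibrating if they disagree.

If maps are needed, use dictionary matching with D0 at your ratio times AD, and confine τ to stop it climbing toward its ceiling. Most of any diameter bias will remain. The permeability formula then has a nearly fixed denominator, so it mainly reports D0, while freeing τ leaves permeability poorly determined.

Therefore, draw no conclusion about membrane leakiness. Report which breed has thicker fibres, with the gap under each D0, only if the order never changes. Otherwise, call the comparison undecided.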